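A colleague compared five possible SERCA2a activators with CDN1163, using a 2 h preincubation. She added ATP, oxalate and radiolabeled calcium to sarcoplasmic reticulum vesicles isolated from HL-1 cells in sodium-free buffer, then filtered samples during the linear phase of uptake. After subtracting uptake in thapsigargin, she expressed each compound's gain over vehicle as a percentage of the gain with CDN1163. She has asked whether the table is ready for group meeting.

Keep the table as calculated, and state the CDN1163 concentration beside it. That reference becomes troublesome when intact HL-1 cells are challenged with caffeine, because it also delays removal of cytosolic calcium, possibly through Na⁺/Ca²⁺ exchange, and so may exaggerate the response. Her measurement counts calcium trapped in isolated vesicles. There is no cytosolic transient to prolong and no sodium gradient to drive exchange, while the thapsigargin subtraction isolates SERCA-dependent uptake. Dividing each candidate's gain by the reference gain and multiplying by 100 answers her question.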